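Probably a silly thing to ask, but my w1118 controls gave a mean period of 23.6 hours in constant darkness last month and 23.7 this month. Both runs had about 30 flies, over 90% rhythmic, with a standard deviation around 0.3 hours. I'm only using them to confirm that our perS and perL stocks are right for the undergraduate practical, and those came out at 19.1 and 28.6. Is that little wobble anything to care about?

No, that wobble is nothing to care about. With 30 flies and a standard deviation of 0.3 hours, each mean has a standard error of about 0.055 hours, and the difference between two runs has one of about 0.08. A gap of 0.1 hours, or six minutes, is ordinary sampling variation. Both values are normal for w1118, and over 90% rhythmic tells you that the flies and the setup are in good shape.

Your mutants are also where they should be. The classic periods are about 19 hours for perS and 28 to 29 for perL, so 19.1 and 28.6 confirm both stocks, and there is no need for another run.

Go ahead with the practical using the same conditions, and keep these recordings as a backup dataset in case a class monitor fails. Do check that the students' periodogram search range is wide enough, say 16 to 32 hours, because a narrow window around 24 would miss both mutants.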